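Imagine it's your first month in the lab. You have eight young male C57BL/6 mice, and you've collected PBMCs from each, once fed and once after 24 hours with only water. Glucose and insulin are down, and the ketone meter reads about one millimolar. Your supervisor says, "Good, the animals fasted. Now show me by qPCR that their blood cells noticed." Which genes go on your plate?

Many of you will say Cpt1a, Slc25a20 and Plin2. Fat is mobilized, PPARα switches on, and its targets go up. With human PBMCs, you'd be right. With these mice, expect the first two to show no convincing rise and Plin2 actually to fall. We don't know why, although the two species may be at different stages of fasting.

So follow the insulin. When it drops, the SREBP-1 program for making lipids winds down. Put Srebf1, Insig1 and Scd1 on your plate, and look for three decreases.

Take each target's Ct and subtract the mean reference Ct. Then take the fasted value minus the fed value, and raise two to the negative of that difference. You want an answer below one across the group. And because you're looking for a fall, your baseline mice must really have eaten, and their expression must sit comfortably above the detection limit.

I should warn you that labs don't all agree on this, so try a pilot in your own animals. But if those three go down, don't throw away your samples over a flat Cpt1a.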